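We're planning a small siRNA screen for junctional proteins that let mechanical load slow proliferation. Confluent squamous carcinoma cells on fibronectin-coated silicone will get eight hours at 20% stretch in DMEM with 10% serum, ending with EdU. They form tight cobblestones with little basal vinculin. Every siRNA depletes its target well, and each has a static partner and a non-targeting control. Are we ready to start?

Best answer: Weak knockdown is the usual fear in a screen, but your reagents already deplete well. I'd look at the fact that you score hits by the loss of a response, using a stimulus that may also provoke the opposite response. If the two balance in the controls, there is no visible effect to lose.

Stretch loads the fibronectin contacts along with the junctions, and can switch on focal adhesion kinase (FAK) however little basal vinculin you see. FAK favours proliferation, which probably offsets the junctional slowdown. Your controls could look inert, and you could discard the very proteins you want. This isn't seen consistently across labs, so test it before committing the library.

Pilot stretched and static pairs with vehicle or the FAK inhibitor PF-573228, added two hours ahead and left in through labelling. Begin at 10 µM, then find the lowest dose that stops any stretch-induced rise in basal FAK phospho-Tyr925 while preserving attachment and measurable EdU uptake. If a slowdown appears only with the drug, run the entire screen under it, static partners included, with α-catenin knockdown as the control that should abolish the response.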